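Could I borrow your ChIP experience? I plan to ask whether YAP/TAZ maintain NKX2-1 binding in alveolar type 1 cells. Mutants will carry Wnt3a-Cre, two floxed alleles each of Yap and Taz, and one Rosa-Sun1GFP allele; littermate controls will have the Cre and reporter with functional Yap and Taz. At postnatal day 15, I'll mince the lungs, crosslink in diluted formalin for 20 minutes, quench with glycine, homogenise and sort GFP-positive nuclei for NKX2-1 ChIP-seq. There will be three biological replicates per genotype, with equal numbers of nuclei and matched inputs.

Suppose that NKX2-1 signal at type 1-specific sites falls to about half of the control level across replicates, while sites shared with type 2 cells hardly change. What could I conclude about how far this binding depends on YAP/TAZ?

Cre turns on GFP with one recombination at the readily accessible Rosa locus, whereas removing YAP/TAZ takes four more. A green nucleus therefore needn't be null, and because the two proteins overlap in function, one surviving allele might preserve considerable binding.

Could that account for your result? ChIP averages over nuclei, so half the signal could mean that every cell loses half its binding, or that about half lose everything while the rest escape. That's a lot of escape, but it is plausible with four alleles, particularly if null cells are disadvantaged during development. Replicates and matched inputs wouldn't distinguish these cases. The steady shared sites argue against a generally poorer ChIP, but fit both.

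So I'd conclude that YAP/TAZ are needed, directly or through cell identity, for normal binding at type 1-specific sites, with the halving as a minimum effect. You can't yet call the remainder YAP/TAZ-independent. Measure the intact floxed alleles by qPCR in sorted nuclei, and stain sections to count GFP-positive cells retaining nuclear YAP/TAZ.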